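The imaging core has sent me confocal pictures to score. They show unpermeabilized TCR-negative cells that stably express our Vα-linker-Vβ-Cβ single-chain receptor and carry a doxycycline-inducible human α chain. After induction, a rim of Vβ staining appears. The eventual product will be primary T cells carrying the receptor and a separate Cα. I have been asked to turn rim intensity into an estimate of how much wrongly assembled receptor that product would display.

Scoring these rims as they stand would overstate mispairing, since practically any α escorts this receptor outward when nothing competes. I need induction repeated with a nonparental full-length β from another Vβ family, with and without Cα. Because Cα itself produces a Vβ rim, I will also image multimer on a CDR3α point mutant that expresses but cannot bind. If inducing intact parental α brings binding back, Vα has been replaced. I will count against the receptor only what survives both competitors, then check primary cells against mutant plus Cα.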